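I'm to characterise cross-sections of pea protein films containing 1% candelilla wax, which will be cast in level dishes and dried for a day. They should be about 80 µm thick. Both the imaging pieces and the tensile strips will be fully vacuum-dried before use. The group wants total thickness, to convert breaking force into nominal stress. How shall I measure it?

Shrinkage from water loss in a microscope chamber is the obvious concern, but all the pieces will already be vacuum-dried. Freeze-fracture SEM is the usual choice, and it would mean viewing a two-material specimen mainly through its topography. Internal boundaries can disappear in such views. That probably explains how these films can seem to hold only scattered globules when wax also lines both faces.

To mislead me, however, a hidden boundary would have to enter my answer. I need only the distance between the two outer edges. Any wax layers lie within that distance whether I recognise them or not, and nominal stress uses the whole cross-sectional area.

I'll fracture pieces in liquid nitrogen, coat them, and mount them with the broken face square to the beam. Then I'll measure edge to edge at several positions and report the mean thickness and its spread.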